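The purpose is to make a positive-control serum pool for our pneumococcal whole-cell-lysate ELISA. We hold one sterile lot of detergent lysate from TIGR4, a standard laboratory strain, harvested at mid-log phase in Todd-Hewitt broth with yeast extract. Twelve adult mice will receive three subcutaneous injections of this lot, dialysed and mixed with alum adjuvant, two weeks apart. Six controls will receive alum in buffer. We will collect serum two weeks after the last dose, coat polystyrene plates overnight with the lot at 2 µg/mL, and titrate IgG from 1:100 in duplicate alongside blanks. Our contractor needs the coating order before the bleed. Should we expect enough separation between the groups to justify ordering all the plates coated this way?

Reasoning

A pneumococcal lysate contains hundreds of proteins foreign to a mouse, and three doses with alum should prime and then boost a strong IgG response. Two weeks after the last dose is a suitable time to collect it. The capsule alone would induce little IgG, but the proteins recruit T-cell help, and with twelve animals an occasional weak responder will barely dent the pool.

The detergent deserves a closer look, because it can compete with protein for polystyrene, and dialysis is only specified for the injections. I don't have your stock concentrations, but a lysate containing around 2 mg/mL protein would be diluted a thousandfold for coating. Even 0.5% detergent would then fall to 0.0005%, a hundredth of the level commonly used in wash buffers. Some loss of adsorption is conceivable, but boosted sera usually remain positive through many thousandfold dilutions, so a modest loss would not erase the separation.

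Could the mice respond to antigens missing from the plate? Pneumococcal protein expression varies with strain, medium and growth phase, but the immunogen and coating come from one lot, and dialysis retains the large molecules. Any residual broth components would also be shared and might contribute some signal. That would matter for a claim about pneumococcal specificity, whereas this pool only needs to react reliably in your assay.

High control readings could narrow the gap from the other side. Unimmunised mice carry natural antibodies to phosphocholine, which decorates pneumococcal teichoic acids. These are mostly IgM, however, and you are measuring IgG. Alum alone supplies no bacterial antigen, so any background at 1:100 should fade within a few dilutions while the immune sera remain strongly positive. The blanks will show what the detection reagents contribute.

I think wide separation is very likely, probably a hundredfold or more in titre. You can place the order for all the plates coated as proposed.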